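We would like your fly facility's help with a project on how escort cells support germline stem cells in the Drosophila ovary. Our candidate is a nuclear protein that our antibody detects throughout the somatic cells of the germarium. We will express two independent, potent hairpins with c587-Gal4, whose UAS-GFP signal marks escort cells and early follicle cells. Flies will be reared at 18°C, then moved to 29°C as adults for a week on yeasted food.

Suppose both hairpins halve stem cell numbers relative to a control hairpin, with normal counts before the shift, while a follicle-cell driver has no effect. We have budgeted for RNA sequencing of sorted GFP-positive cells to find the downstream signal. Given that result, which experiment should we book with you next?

Two independent hairpins make an off-target effect unlikely, and the control hairpin covers the warm week and the diet. Rearing at 18°C only reduces Gal4 activity, but normal starting counts argue against a gross developmental defect. The negative follicle-cell driver makes the other GFP-positive population an unlikely source.

That seems to leave escort cells, but only if knockdown stops where visible GFP stops. The protein is present throughout the somatic germarium, including the cap cells that anchor stem cells and supply much of their BMP signal. The c587 driver is active in somatic precursors of the niche, and weak adult activity in cap cells could go unnoticed.

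GFP brightness and knockdown need not scale together. With a feeble hairpin or a brief shift, depletion might be confined to the strongest-expressing cells. With potent hairpins for a week at 29°C, escort-cell depletion has probably levelled off, while cells making too little Gal4 to look green could also lose much of their protein. These conditions favour that spread. Both hairpins would share it, and the follicle-cell driver would not reveal it.

This matters for the sequencing, because sorting on GFP would discard cap cells. If the defect lay there, the sorted cells could still show many convincing expression changes while missing the responsible signal. Expression outside the ovary is another possibility, but cap cells are the nearer suspect, and the existing antibody can examine them directly.

I would book an antibody staining of germaria from both knockdowns and the control after the same week at 29°C, measuring nuclear candidate protein in cap cells and escort cells, with cap cells identified by Lamin C and position. The one accompanying check is to count cap cells in those images, since lost cells would escape the intensity measurement. Sequencing should proceed only if escort cells are depleted while cap cells keep their protein and numbers. Cap-cell knockdown remains a risk that I have only inferred, but I am confident this inexpensive experiment should come first.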